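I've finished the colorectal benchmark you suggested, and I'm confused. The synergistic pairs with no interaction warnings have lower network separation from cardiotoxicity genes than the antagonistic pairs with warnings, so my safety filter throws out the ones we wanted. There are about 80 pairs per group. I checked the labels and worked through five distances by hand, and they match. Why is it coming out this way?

That direction is expected. Synergistic pairs without warnings tend to lie closer to both disease and toxicity genes, so closeness doesn't mean risk. The cause is uncertain: they may have more numerous or central targets, and cancer and cardiotoxicity genes share survival and stress pathways. The benchmark I suggested also confounds synergy with warning status.

- Check hub bias by recalculating as z-scores against about 1,000 degree- and size-matched random target sets. The reversal may persist.
- Compare cardiac outcomes within each synergy class. Interaction warnings are often pharmacokinetic, and their absence doesn't establish safety.
- Drop each drug in turn, since a few recurring drugs could drive the difference.

Suspend the filter. Try a random walk with restart from each pair's pooled targets, then test top-ranked genes for disease and toxicity enrichment separately. This better separates efficacy from general and liver toxicity, but cardiotoxicity and neurotoxicity can stay reversed. Unless corrected scores distinguish known cardiotoxic drugs from low-risk ones, use clinical cardiac annotations instead of flipping the cutoff.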